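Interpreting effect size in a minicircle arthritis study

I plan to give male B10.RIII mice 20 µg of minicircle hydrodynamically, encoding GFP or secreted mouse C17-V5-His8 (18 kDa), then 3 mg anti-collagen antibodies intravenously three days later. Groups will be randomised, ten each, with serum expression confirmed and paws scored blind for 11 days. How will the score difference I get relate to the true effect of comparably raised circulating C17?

Let's imagine we finish with confirmed expression and a clean score difference, yet the effect size is wrong. Randomisation and blinding cover allocation and scoring, and both groups share the hydrodynamic liver injury. What we can't see is anything besides C17 that differs between the constructs.

First we circle the V5-His8 tag, which circulates in only one arm. Could it protect joints by itself? It would have to appreciably blunt the complement, Fc receptor and neutrophil response to 3 mg of antibody. V5 is a short epitope with no recognised anti-inflammatory activity, and although histidines bind metals, the tag adds very little capacity beside albumin and the other plasma ligands. Anti-tag antibodies would probably arrive late, after arthritis is under way. The tag could alter C17's potency or clearance, which our serum assay wouldn't fully reveal, but small terminal tags are usually tolerated and nothing here suggests otherwise.

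Next we circle GFP, a foreign intracellular protein that isn't a perfect match for a secreted one. To inflate our difference, it would have to worsen paw disease from inside hepatocytes. An anti-GFP response could cause some liver inflammation, but that should be minor beside the antibody challenge. Likewise, secreting one small protein is unlikely to burden the liver enough to deplete complement and mimic protection.

So we should expect the score difference to be a fair estimate of the effect of comparably raised circulating C17, with no substantial bias in either direction. With ten mice per group, sampling error will probably outweigh either construct effect. The estimate applies to C17 raised before challenge, at the levels we measure, over 11 days of antibody-induced arthritis. We can run it as planned.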